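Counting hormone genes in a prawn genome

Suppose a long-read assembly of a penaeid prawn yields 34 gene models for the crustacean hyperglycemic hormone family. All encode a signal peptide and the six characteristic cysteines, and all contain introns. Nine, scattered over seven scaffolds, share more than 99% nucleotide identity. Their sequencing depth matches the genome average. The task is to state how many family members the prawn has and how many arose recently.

Near-identical genes usually suggest recent duplication, gene conversion or uncollapsed haplotypes. They can also be a single passenger gene in a large DNA virus that is integrated many times. Such passengers can have introns and intact motifs, and their depth is normal because each copy is real. The essential task is therefore to identify the repeated unit and compare its copy number with that of the gene.

1. Search the nine loci against known endogenous viruses and repeats, and align their flanks. Similarity that continues through adjacent genes may mark a larger element, so do not purge these scaffolds as haplotypes.

2. If the element is unknown, gather genomic BLASTN matches, build a consensus and extend it in both directions to the termini. Allow for hundreds of kilobases and seek three supporting loci throughout. Retaining only virus-like contigs can lose the host-like regions.

3. Annotate the consensus, allowing spliced genes. Seek viral polymerase, capsid and envelope genes with protein and profile searches, since amino acid identity may be under 30%.

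4. Map the consensus to the assembly, choosing a cutoff from the identity distribution. Above 95% can suit recent insertions. Intersect the matches with all 34 models.

5. Divide total nonoverlapping matched length by consensus length, and compare the result with half the number of element-host junctions, which may lie in telomeric repeats. About nine elements would be suggestive, but each gene must be located within one.

6. List virus-borne genes separately, omit them from host duplication and loss counts, and mark ambiguous fragments unresolved. Screen any comparison species too, then assess the remaining genes for allelism and duplication.

Copies in ordinary host sequence with no link to an element remain host candidates. Old insertions may resist reconstruction. How often viruses inflate counts is unknown, so each assembly needs its own check.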